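Glance at feeble growth from pooled yeast colonies in a two-hybrid test, and you might decide that the two proteins don't really bind. Yet a genuine interaction can switch on growth in just a small share of colonies. Nobody knows why, but scoring them one by one brings the positives out.

Now think of someone pressing keys in a practised order. Change the order and they slow down, then quickly begin adapting. Average over the whole block, and you probably underestimate that first stumble. Whether we pool colonies or moments, the unresponsive ones water down the effect.

Let's take that into immunology.

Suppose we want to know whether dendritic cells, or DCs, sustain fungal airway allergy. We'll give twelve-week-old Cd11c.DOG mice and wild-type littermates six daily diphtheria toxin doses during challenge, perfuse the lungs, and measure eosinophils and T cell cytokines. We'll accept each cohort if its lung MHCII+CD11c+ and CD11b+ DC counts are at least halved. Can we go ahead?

Notice that our acceptance rule pools things as well. It assumes that everything in a gate moves together, and whatever doesn't will drag the difference toward zero. The conventional DCs are our positive colonies, our first stumble. But here comes something those examples couldn't tell you. In this model, CD64+ inflammatory DCs rise beyond control levels, sometimes enough that neither count falls at all. We would throw away well-depleted cohorts, and larger groups wouldn't save us.

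So rewrite the rule around XCR1+ cDC1s and Mgl2+ cDC2s. Put both markers in the panel, with CD26 and CD64 to distinguish the inflammatory cells, and set your gates on inflamed controls. For each subset, divide the mean transgenic count by the mean littermate count and subtract from one. Confirm that plasmacytoid DCs and alveolar macrophages fall too. When those populations are down, keep the cohort, even if both broad counts are unchanged.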